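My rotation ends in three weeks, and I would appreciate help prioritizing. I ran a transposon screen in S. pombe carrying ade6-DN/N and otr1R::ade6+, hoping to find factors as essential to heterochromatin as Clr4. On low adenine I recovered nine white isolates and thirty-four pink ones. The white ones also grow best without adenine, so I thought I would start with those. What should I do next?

Start with the pinks. In an ade6-DN/N strain, even deleting clr4 leaves colonies distinctly pink. Descriptions of clr4∆ as white fit a different allele, ade6-m210. Your nine whites may have chaperone or transcription defects, or may have shut down a pigment gene, and they could retain more heterochromatin than the pinks. Vigor without adenine does not help, since chaperone mutants can outgrow clr4∆ there.

In week one, streak all the isolates next to the parent and clr4∆, both carrying ade6-DN/N, under your screening conditions. Experience elsewhere is mixed, so let that plate establish the target shade. Advance the isolates that match clr4∆, giving lower priority to any that are very slow or temperature-sensitive on rich medium.

In week two, assay tlh or cenH by RT-qPCR. A strong increase distinguishes general heterochromatin mutants from RNAi mutants, which share their color.

In week three, test the best candidates by H3K9me2 ChIP relative to act1, looking for background signal at both dg and tlh. Save the whites only if unconventional regulators also interest you.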